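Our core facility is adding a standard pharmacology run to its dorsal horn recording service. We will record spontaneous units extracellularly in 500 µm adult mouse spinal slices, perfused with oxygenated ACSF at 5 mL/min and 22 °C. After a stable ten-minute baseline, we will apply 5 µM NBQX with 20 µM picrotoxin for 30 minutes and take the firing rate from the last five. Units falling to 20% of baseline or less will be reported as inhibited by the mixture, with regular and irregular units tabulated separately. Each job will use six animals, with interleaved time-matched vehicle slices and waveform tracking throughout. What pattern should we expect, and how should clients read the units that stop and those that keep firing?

You should expect a mixed response, with irregular units more often inhibited and regular units more often continuing. Irregular firing commonly depends on fast excitatory input, which NBQX largely removes, while clock-like firing more often arises from a neuron's own conductances. I am fairly confident of that direction, but much less so of the proportions. Some units may accelerate as picrotoxin removes inhibition.

The final window comes about half an hour after baseline, so rundown or electrode drift could imitate inhibition. However, your interleaved vehicle slices age equally, and waveform tracking should reveal a unit fading into the noise. Slow penetration of a 500 µm slice could make a deep unit seem resistant, but 25 minutes of exposure before measurement at 5 mL/min should be adequate at usual recording depths. Recording at 22 °C will influence which cells are active, yet it applies to both groups and eases oxygen demand. Very slow units could cross the 20% threshold by chance, and the vehicle group will show how often that happens.

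The larger risk is overinterpretation. The drugs are applied together, so the comparison cannot assign an effect to either alone. NMDA, glycine, metabotropic and peptide signalling also remain available, as does electrical coupling, so continued firing does not prove that a cell is a pacemaker. Your wording, inhibited by the mixture, already respects those limits.

Run the service as designed. Clients should read a unit that stops, with its waveform stable until then, as probably dependent on network activity sensitive to the mixture, judging the frequency of such units against vehicle across the six animals. A unit that stays above 20% has not met your criterion, although it may have slowed considerably, and its persistence is compatible with either intrinsic firing or drive through unblocked pathways.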